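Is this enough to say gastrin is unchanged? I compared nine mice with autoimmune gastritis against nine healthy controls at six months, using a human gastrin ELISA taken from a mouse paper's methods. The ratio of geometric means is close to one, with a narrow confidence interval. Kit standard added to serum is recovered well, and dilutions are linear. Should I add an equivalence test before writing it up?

Not yet, because an assay that cannot see mouse gastrin can also give a narrow interval around one. Your spike shows that the kit detects human standard, and cross-reacting material can dilute in a straight line. Previous use in mice does not guarantee that it detects even well-established hypergastrinaemia.

What you lack is a biological positive control. Ask for sera from several mutants that cannot secrete acid, plus their age-matched controls, fasted and handled like yours. Assay them together, and dilute the high sera down to normal concentrations to check that modest differences register. Exponentiate the difference in mean natural logs and its Welch confidence limits. You want a clear rise of about the size known for that line. Without it, your interval excludes nothing, and you should move unthawed samples to a radioimmunoassay proven in mice.

Also count parietal cells per gland at matched sites. If gastritis has depleted them, normal gastrin deserves a second assay anyway.

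Documentation of this problem is slim and its cause is unsettled, so test your kit before rejecting it.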